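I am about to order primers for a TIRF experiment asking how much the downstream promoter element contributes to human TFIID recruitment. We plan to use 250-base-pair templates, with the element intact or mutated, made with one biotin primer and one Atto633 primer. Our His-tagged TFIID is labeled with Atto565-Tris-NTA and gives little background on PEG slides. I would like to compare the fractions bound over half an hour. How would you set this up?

Change one primer before ordering: add an NdeI site about six bases from the Atto633 end, so you can remove the dye after mapping. Atto633 can reportedly capture your TFIID label, which would inflate both fractions and understate the element's contribution. Low surface background cannot exclude this, PEG should not prevent contact between dyes, and bleached dye remains attached.

Verify that NdeI cuts each template once, sparing the entire TFIID footprint and its flanks. In spare chambers, find digestion conditions where spot loss levels off relative to a no-enzyme control, and stain to confirm that the DNA stays anchored.

For the experiment, load and map the templates in turn in one field, with fiducial beads and brief exposures. Digest in darkness without moving the stage, then rinse thoroughly. Reimage, correct drift, and omit surviving spots. Start the movie, inject about 1 nM TFIID, and count arrivals at the recorded coordinates.

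The size of this artifact has not been established. Expose cut and uncut mutant templates to labeled TFIID and separately to free label. If cutting makes no difference, leave it out.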